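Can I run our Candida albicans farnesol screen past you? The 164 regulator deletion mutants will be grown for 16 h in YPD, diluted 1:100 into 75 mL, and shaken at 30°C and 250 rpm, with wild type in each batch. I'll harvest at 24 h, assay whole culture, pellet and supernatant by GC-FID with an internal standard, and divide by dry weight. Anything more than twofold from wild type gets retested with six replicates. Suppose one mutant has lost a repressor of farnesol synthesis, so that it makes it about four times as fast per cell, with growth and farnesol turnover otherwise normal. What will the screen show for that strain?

Let's write the farnesol present at 24 h as what was made minus what was lost. Growth is normal, so we have the same biomass history as wild type and four times the input throughout.

Could losses hide that? Farnesol can evaporate, stick to glass or be metabolized during shaking. At these low concentrations, we expect those processes to remove roughly a fixed proportion per hour, lowering both strains' levels while preserving their ratio. To pull us below the twofold cutoff, the mutant would have to retain less than half the proportion that wild type does, and normal turnover gives us no reason to expect that.

Could the extra farnesol simply sit in the cells? It is lipophilic, so plenty will be in the pellet, but our whole-culture extraction counts both compartments. At micromolar levels, we should also be far from overloading the ethyl acetate or other extraction solvent, or the detector.

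So we should see about four times the wild-type whole-culture farnesol per dry weight, with pellet and supernatant both raised and their ratio roughly unchanged. The strain should clear the twofold threshold and be confirmed as an overproducer in the six-replicate retest.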